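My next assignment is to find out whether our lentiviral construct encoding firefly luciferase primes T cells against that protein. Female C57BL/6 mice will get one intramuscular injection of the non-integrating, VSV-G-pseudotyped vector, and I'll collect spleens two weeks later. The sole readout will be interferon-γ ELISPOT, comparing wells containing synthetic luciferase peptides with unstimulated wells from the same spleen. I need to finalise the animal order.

Do I need extra mice for an empty vector? I would if I were inferring an antigen response from bulk blood TCR diversity. That measure drops around tenfold after a first dose even with no insert, so it has to be read against a matched, sequenced empty-vector group.

But diversity plays no part in this conclusion. I'm asking cells to respond to defined luciferase peptides, and because these are synthetic, they bring no vector proteins or producer-cell material into the well. The peptides establish the specificity. Any cells already secreting interferon-γ after the injection will show up in the unstimulated wells too, and will be counted as background. ELISPOT is valid evidence that an antigen response exists, which is all I've been asked to establish.

I'll plate equal cell numbers in replicate wells, subtract each mouse's mean unstimulated count from its mean peptide count, and report spots per million splenocytes using our usual positivity threshold. The animal order can go in as planned, with no empty-vector sequencing group.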